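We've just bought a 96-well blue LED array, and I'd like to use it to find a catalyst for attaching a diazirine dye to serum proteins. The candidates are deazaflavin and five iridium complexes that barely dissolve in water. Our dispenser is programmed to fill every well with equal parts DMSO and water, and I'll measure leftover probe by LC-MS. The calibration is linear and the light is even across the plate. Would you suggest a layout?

A plate filled that way could put deazaflavin too low on your shortlist. In lit wells it transforms DMSO into dimethyl sulfone, accelerating its own breakdown, so identical solvent does not give equal treatment. Divide the plate into two blocks. Fill one with phosphate-buffered saline, limiting DMSO to stock carryover of around 2%, and keep your mixture in the other for the iridium complexes. Put every candidate in both, flag any precipitation, and take several short exposures with matching unlit wells. Score deazaflavin from the buffer block, which also better resembles serum.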